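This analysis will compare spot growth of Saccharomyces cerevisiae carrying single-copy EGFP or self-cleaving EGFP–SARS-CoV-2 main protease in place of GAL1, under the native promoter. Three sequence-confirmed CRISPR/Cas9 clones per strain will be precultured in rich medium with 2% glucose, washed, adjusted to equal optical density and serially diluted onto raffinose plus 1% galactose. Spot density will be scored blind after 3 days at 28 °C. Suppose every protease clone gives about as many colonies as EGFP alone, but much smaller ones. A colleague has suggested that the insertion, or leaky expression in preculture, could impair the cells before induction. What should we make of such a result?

Your colleague's concern depends on what the cells experience before plating. In 2% glucose, the native GAL1 promoter is both uninduced and strongly repressed, so leakage from one copy should be tiny. To explain your result, that trace of protease would have to leave nearly every cell viable yet hold back its descendants for three days, while the far larger induced dose did little. That is unlikely. The insertion is also matched by EGFP at the same locus, and agreement among three clones makes an incidental CRISPR mutation a poor explanation.

The sugar deserves a look because replacing GAL1 removes galactokinase, so neither strain can grow on galactose. However, raffinose supplies the carbon, and galactose still induces through Gal3. Without galactokinase, the cells also avoid accumulating toxic galactose-1-phosphate. Washing removes carried-over glucose, and both strains face the same lag in adapting to raffinose. Similar colony numbers show that matching optical density delivered comparable numbers of viable cells.

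The remaining question is whether the longer protein simply costs more to make or folds badly. EGFP controls for much of the expression burden, and an extra 34 kDa or so from a single copy is unlikely to make colonies much smaller. Cleavage of yeast proteins is a more plausible cause.

I would read the result as induced main protease expression slowing growth, with little loss of colony-forming ability. Spotting the same dilutions on glucose and on raffinose without galactose is an easy way to answer your colleague, and I expect the strains to match there. If you want to attribute the effect specifically to proteolysis, add a C145A catalytic mutant, which should restore most of the growth, although it will remain fused to EGFP.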